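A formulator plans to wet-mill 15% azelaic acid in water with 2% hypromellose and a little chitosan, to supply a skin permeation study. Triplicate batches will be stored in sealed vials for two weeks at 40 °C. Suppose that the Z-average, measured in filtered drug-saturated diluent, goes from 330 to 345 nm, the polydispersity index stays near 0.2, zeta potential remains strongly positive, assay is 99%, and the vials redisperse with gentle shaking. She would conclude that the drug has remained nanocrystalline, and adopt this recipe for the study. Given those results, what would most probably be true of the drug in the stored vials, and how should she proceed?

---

The numbers look reassuring, so I would start with what each establishes. The assay argues against degradation but counts drug in any form. Easy redispersion excludes hard caking, and saturated diluent limits dissolution during measurement. None of that shows which material is producing the 345 nm signal.

Azelaic acid is unusually soluble for a nanosuspension drug, at roughly 2 mg/mL at room temperature and considerably more when warm. Most of a 150 mg/mL load will stay solid, but that much dissolved drug allows rapid transfer from small crystals to large ones. Polymers can slow this ripening, yet almost no growth over two weeks at 40 °C would surprise me. Cooling the vials would deposit still more drug on the surviving crystals.

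Could something else give such a steady reading? The drug is a diacid, so it protonates and dissolves chitosan, and its anions can associate with the resulting polycation. Chitosan aggregates, perhaps with hypromellose, could scatter as particles of a few hundred nanometres with a strongly positive zeta potential. Meanwhile, large drug crystals could settle out of the beam or be left behind during sampling. They would still shake up and assay at 99%, and all three batches would agree.

My expectation is therefore that much of the drug has become micron-sized crystals, with the stable reading coming from polymer colloids or a small residual fine fraction. I think this is more likely than not, although I am less sure of the scatterer's identity than of the ripening risk.

She should hold off adopting the recipe and examine shaken, undiluted stored material beside a freshly milled sample under a polarising microscope. She should also measure an identically processed polymer blank saturated with dissolved drug, to see whether it reproduces the signal. Abundant birefringent plates or needles would mean reformulating or calling it a microsuspension. If those are absent and the blank scatters only weakly, she can proceed.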